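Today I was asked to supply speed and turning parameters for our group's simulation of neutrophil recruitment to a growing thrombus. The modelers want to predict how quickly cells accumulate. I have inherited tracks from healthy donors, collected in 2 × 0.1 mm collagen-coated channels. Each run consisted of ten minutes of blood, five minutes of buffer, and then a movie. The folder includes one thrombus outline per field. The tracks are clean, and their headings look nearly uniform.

I could fit these directly, but I would be describing cells whose blood supply had been removed. Washout slows healthy neutrophils and erases their upstream preference, even with calcium and magnesium present. My model would inherit low speed and almost no guidance, making its accumulation times unreliable. I need new movies taken while blood flows and thrombi grow.

1. I will coat with 0.2 mg/mL fibrillar collagen and use hirudinated blood within three hours. Adding 1 µM DiOC6 and 2 µg/mL Hoechst directly lets me image without rinsing.

2. I will set wall shear γ to 100 s⁻¹. With width w and height h, Q = γwh²/6 gives 20 µL/min, so thirty minutes takes 0.6 mL plus dead volume. Higher shear makes guidance less consistent and eventually favors rolling.

3. After ten minutes of growth, I will record for twenty without touching the pump or changing the fluid. This matters most. I cannot assume that platelet-poor plasma would do instead.

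4. I will redraw thrombus outlines over time, exclude rolling by examining tracks and speeds, and extract crawling speed, step angle to flow, and distance from cell center to nearest thrombus edge.

5. For each donor, I will generate as many random tracks as real ones, matching length and speed, with random starts in the same field. Before fitting, I want to see upstream bias and closer proximity than chance in most donors. Normal speed is insufficient. If direction is missing, I will check flow, shear and thrombus growth first.

6. I will run washed channels separately as negative controls. The washout evidence rests on few donors and a faster rinse, so I must measure the slowing here and cannot just rescale the old tracks.

Then I can fit the parameters to the flowing-blood data. I will tell the modelers that downstream attractant plumes are a plausible but unmeasured explanation, and that the attractant is unidentified.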